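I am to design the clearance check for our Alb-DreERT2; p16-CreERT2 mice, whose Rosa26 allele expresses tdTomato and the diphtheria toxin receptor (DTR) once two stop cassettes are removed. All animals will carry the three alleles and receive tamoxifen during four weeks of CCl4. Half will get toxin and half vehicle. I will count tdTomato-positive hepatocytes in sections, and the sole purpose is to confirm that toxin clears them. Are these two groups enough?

I should keep the two groups and use the vehicle-treated mice as my control. They have the same alleles, injury and induction, so they tell me how many labeled hepatocytes would be present without toxin.

I did pause over the genotype. With these drivers, a month of CCl4, tamoxifen and toxin leaves very mild fibrosis in zones 1 and 2 of mice carrying Alb-DreERT2 and DTR, whether or not they have the p16 driver. If I were attributing a change in collagen to the loss of p16-positive cells, I would check for that background, and my first choice of comparator would be Alb-DreERT2; DTR littermates given tamoxifen and toxin.

But my readout is the loss of red cells, and I am making no claim about scarring. Mice without the p16 driver would not even supply the labeled population I need as a baseline.

So I will randomize within litters, sample the same lobes, and count tdTomato-positive hepatocytes as a fraction of all hepatocytes on coded slides. Clearance is one minus the ratio of the toxin mean to the vehicle mean. I will book the two groups as planned.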